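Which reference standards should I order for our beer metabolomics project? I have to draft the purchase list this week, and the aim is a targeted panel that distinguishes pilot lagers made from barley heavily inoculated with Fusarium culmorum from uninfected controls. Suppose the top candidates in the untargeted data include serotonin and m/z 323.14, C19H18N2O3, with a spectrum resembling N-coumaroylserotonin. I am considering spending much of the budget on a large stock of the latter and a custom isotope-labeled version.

I should compare the beer peak with a small amount of authentic N-coumaroylserotonin before paying for more. That means MS/MS of 323.14 on plain and spiked extract, checking retention and the acyl ion. In such lagers the elevated feature elutes away from the standard and produces 131.05 rather than 147.04. Buying on formula and spectral resemblance would equip me to measure the wrong compound.

If my extract shows that pattern, I'll drop the bulk and labeled orders, list the feature as a putative oxygenated cinnamoyl-serotonin derivative, and try 323.1 → 131.05 for the panel.

Is that sure to work? I can rely on the exclusion, because a separate peak with a different acyl ion is not N-coumaroylserotonin. The replacement structure is only likely, too uncertain to specify a custom synthesis. The transition is worth a try, but I must test its sensitivity and selectivity on infected-malt and control beers before depending on it.

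This week's order will be serotonin, which does match its standard in this beer, and the smallest vial of N-coumaroylserotonin.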